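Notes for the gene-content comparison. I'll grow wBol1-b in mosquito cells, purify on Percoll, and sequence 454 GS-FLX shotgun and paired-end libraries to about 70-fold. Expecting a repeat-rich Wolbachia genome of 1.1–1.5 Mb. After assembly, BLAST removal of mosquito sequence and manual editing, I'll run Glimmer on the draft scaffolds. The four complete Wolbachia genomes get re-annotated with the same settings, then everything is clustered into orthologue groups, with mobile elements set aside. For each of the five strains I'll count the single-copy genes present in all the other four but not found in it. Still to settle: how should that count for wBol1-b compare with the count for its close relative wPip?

The two counts should be similar and both small, roughly zero to a handful of genes each.

A gene only scores as missing from wBol1-b if wPip and the other three all have it, and the same holds in reverse. Anything lost in their common ancestor therefore counts for neither. That leaves recent, strain-specific losses from a conserved core, and close relatives have had little time to accumulate those.

Could gaps in the draft inflate the wBol1-b count? They would have to contain a fair amount of unique coding sequence. At 70-fold, almost none goes unsampled, and 454 libraries avoid bacterial cloning bias. The assembly will break mainly at insertion sequences, prophage copies and other repeats, which are already excluded by counting single-copy genes and setting mobile elements aside. The odd gene might be clipped at a contig end, but that would not change the picture. Using the same Glimmer settings also puts all five annotations on an equal footing.

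I'll compare the counts directly and treat a difference of a few genes as unremarkable.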